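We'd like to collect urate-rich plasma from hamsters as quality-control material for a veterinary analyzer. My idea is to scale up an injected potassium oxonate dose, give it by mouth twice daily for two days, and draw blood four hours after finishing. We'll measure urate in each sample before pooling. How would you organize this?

Confirm the rise first. In chow-fed ICR mice, one to three days of oral oxonate at 1.5 g/kg twice daily doesn't detectably elevate four-hour plasma urate. A week's dosing raises serum urate in Kunming mice, with kidney injury, and labs' findings vary, so hamsters need checking.

Compare your regimen with saline, matching feeding and handling, at about one, two, four and eight hours. If urate rises enough, collect in that window. If not, pilot added inosine, which at 1.5 g/kg per dose brings ICR mice to roughly 120 µM, low-normal for people.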